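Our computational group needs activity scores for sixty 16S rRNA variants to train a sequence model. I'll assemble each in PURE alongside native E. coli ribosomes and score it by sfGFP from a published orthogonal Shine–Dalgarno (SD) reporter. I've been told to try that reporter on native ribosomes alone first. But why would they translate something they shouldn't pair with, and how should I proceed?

The cause is unsettled. It may be residual SD pairing, or SD-independent initiation linked to the leader or to unmodified reconstituted subunits. Leak in PURE differs between labs, from undetectable to roughly 10% of normal expression, enough to teach your model that dead variants work.

Compare your reporter, a normal-SD reporter and a no-30S blank in triplicate, at your working native-subunit concentration. Should it leak, try complementing both the standard strong SD and the anti-SD, include 0.5 µM bS1, and retest. Score the sixty with a pair that gives background with native subunits and signal with matched ones.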